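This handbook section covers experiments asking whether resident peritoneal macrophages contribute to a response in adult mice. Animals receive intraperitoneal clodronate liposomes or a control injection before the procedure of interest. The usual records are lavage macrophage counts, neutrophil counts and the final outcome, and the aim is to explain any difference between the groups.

1. Dilute 12.5 µl of 5 mg/ml stock to 250 µl with PBS. This 0.0625 mg dose limits inflammation, but enough reaches the blood to remove most Kupffer cells.
2. Harvest liver, omentum and lavage from both groups at 24 hours, procedure day and endpoint. Lavage misses distant losses, and repopulation masks them later.
3. Record total F4/80-high, CD11b-intermediate Kupffer cells and their TIM4-positive percentage. New arrivals initially lack TIM4, so a lower percentage exposes replacement despite normal numbers.
4. Assess omental TIM4 within CD102 subsets, because it is normally concentrated in CD102-positive cells.
5. Use fate mapping or shielded marrow chimeras for lengthy experiments, because replacements can become TIM4-positive.
6. Where liver or omentum could affect the outcome, attempt rescue with 100,000–200,000 purified congenic cavity macrophages on day eight. Track them, since some enter the omentum. Without independent support, report depletion across several tissues.

Verify the losses with your own liposomes, because evidence across strains and suppliers is lacking and omental depletion is inferred indirectly.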